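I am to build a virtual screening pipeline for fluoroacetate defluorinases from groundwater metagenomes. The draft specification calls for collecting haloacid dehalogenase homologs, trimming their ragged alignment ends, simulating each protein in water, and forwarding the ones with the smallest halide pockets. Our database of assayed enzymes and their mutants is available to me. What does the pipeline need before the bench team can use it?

The last stage bothers me most. Active and inactive homologs aren't distinguishable by pocket size in water, so I could spend all that computing time throwing away defluorinators. I can't substitute a clade filter, since the two kinds are mixed on the tree.

The trimming has to go as well. There is a homolog pair in which the borrowed active site supports only dechlorination, yet borrowing the last 41 residues too brings slight defluorination. One pair doesn't make a family rule, but keeping the ends costs me almost nothing.

I'll fit a random forest to our assayed sequences at full length. Its competitor will be a simple ranking by nearest assayed homolog. Both must predict clusters absent from training, and each mutant stays with its parent, or I'd just be rewarding memory.

Then I'll ask the bench team for around a dozen assays on assorted high and low scorers, plus controls. If the forest comes out ahead and its favorites are richer in hits, it becomes our first ranking stage. If neither ranking is useful, I'll ship a selector that maximizes diversity.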